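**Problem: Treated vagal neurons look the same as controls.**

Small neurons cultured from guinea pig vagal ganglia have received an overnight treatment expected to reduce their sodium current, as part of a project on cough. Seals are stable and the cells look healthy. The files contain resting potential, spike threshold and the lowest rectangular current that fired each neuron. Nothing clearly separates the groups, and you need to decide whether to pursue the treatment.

**Fix:** Add a current ramp series to every recording. Starting at −60 mV, sweep the current upward over exactly 1 s, and lift the endpoint by 10 pA each time until spikes occur reliably or the endpoint is 1 nA. Retain the rectangular pulses, but carry on past the first spike, counting spikes over 1 s at one, two, three and four times their rheobase.

**Likely cause:** Rectangular pulses reach threshold so quickly that little inactivation develops. Reduced sodium current can therefore go unnoticed until the neuron must fire late in a slow rise, or fire repeatedly.

**Scoring:** Compare the groups on ramp rheobase and on how many cells respond at all, applying Fisher's exact test to the counts. Treat ramp failures as censored at 1 nA, since deleting them makes the groups look more alike. If pulses also fail, suspect the recording.

**Caution:** This approach comes from mouse and human sensory neurons. Establish that most untreated vagal cells fire to ramps within your range before interpreting failures.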